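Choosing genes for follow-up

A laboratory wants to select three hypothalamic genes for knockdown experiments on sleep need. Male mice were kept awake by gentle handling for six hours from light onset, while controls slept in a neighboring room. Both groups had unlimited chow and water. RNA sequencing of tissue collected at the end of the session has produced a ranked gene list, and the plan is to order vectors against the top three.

The ranking may partly reflect hunger, because mice kept awake can lose about 5% of their weight despite available chow. Laboratories differ, with intake ranging from unchanged to more than doubled, so check locally before ordering. Measure intake and compare each mouse's final weight with its own mean at that hour on two baseline days.

If weight falls, pair-feeding is insufficient. Add fasted mice allowed to sleep, or supplement during deprivation, and favor genes whose responses the deficit cannot explain. If intake rises, match it or withhold food from both groups, and still check weight for a deficit.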